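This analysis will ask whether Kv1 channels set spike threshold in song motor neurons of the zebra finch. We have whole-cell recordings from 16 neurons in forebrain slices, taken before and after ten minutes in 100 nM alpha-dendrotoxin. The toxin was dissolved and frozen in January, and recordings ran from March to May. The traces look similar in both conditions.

Frozen dendrotoxin may weaken within weeks, so similar traces could reflect failed block. The suggested four-week limit rests on thin evidence, so we will test leftover aliquots through our perfusion system on a known responder, looking for increased spontaneous inhibitory currents in rodent Purkinje cells. If they fail, we will repeat with fresh toxin.

Threshold may fall by only 1.5 to 4 mV, which depolarization can conceal, so we will compare spikes at matched interspike voltage. Any null result remains inconclusive unless activity is confirmed and confidence intervals exclude meaningful shifts.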